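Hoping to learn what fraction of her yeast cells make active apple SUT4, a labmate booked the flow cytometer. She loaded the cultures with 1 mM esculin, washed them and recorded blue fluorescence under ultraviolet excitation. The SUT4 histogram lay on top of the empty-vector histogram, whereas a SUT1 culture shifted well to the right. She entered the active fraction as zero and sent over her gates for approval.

The telling detail is the 1 mM loading concentration, which suits high-affinity carriers. Cells with working, low-affinity SUT4 may accumulate too little dye to shift at all, and regating cannot fix that. She should load at 8 mM and pH 5, resetting the gate on empty-vector cells loaded likewise. A specific shift should shrink more with 20 mM sucrose during loading than with glucose or sorbitol. The recipe is borrowed from potato SUT4 and has a mixed record across labs, so she should confirm reproducible separation before reporting any fraction.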